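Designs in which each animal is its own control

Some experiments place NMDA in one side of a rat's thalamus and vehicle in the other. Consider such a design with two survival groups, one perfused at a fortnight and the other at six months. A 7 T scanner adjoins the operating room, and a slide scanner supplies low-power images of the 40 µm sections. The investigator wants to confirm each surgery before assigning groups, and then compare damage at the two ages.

The paired design suits early screening. Collect T2-weighted images one hour after NMDA delivery, when hyperintensity is well defined and maximal. The vehicle side should show almost nothing, and an NMDA side that resembles it has probably failed. The bright territory averages some five times the final lesion, with wide scatter, so it cannot serve as a baseline size.

Neither pairing nor digital slides will rescue cresyl violet, however. Glia obscure the boundary on the lesioned side, so low-power outlines enclose roughly half the true loss. They enclose still less at six months, which can be mistaken for recovery.

Immunostain both groups for NeuN instead. Digitise one section in four from a random start, annotate the area without neurons, including any glial scar, and calculate volume as total area × 0.16 mm. If the lesion has collapsed, assess spared tissue as well.

These patterns have not held uniformly across laboratories. Validate your screening threshold against histology, and compare stains locally, measuring an undamaged structure with both to exclude unequal shrinkage.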